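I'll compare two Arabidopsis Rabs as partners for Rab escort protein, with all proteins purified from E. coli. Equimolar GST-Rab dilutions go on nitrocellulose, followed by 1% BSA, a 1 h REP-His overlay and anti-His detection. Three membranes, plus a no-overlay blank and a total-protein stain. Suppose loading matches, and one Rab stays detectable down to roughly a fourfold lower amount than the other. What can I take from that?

The no-overlay blank shows whether the antibodies recognise the spots without REP, and the protein stain shows whether the membrane retained comparable amounts of each fusion. With a clean blank and matched loading, the signal reports REP that stayed bound through the washes.

GST makes up about half of each fusion, and there is no GST-only spot, so it is reasonable to ask whether REP is binding the tag. However, equimolar spots carry the same amount of the same GST. Any binding to it should add about equally to both series, bringing their detection limits closer together. To create a fourfold gap, the tag would have to bind REP appreciably and also be much more accessible in one fusion than in the other. There is little reason to expect either, since Rabs are REP's natural partners and these two have similar sizes and folds. A GST-only spot would be needed to claim that the weaker signal is itself Rab-specific, but the ranking does not depend on that claim.

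The detection limit is a fairly coarse measure. Fourfold is two steps in a twofold series, and an endpoint can move by a step, so agreement across the three membranes is what makes the gap convincing. The signal also reflects how well each immobilised protein captures REP and holds it during washing, so the ratio is not a ratio of dissociation constants.

If the gap appears on all three membranes, you can conclude that the Rab detectable at the lower amount is the better REP binder in this overlay assay. The difference is attributable to the Rab portion, and roughly fourfold less of that fusion is needed to retain a detectable amount of REP.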